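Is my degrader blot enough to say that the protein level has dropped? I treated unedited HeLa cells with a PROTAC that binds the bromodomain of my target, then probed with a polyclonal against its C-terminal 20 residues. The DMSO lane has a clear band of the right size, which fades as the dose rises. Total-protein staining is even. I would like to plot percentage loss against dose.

Yes. A serum against a short tail can give a falsely empty lane when a tag has been fused to that tail, because binding may need the free end. Your cells are unedited, so the terminus is native in every lane, and the DMSO band shows that the antibody detects the very protein you are degrading.

Quantify as usual. Check linearity and the detection limit with dilutions of DMSO lysate, normalise background-subtracted bands to total protein, and plot 100 × (1 − treated / DMSO) against dose across independent replicates.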